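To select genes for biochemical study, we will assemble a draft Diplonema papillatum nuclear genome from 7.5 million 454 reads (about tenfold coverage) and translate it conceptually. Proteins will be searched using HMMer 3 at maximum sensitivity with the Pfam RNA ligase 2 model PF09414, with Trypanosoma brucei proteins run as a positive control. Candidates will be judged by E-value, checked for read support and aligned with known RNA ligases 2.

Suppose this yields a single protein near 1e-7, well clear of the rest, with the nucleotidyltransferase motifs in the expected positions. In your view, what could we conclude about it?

A profile search responds to sequence resemblance, so the question is what else could produce this resemblance. If the genome encoded no RNA ligase 2, the expected output would be a scatter of chance hits with E-values near one, perhaps with weak partial matches to related enzymes. An isolated hit at 1e-7 is far outside chance, and correctly ordered motifs argue against compositional bias.

The strongest alternative is another nucleotidyltransferase, since DNA ligases and capping enzymes share the core motifs. Those motifs alone therefore do not establish the family. However, Diplonema must encode such enzymes, and generic resemblance would be expected to bring several of them up at similarly weak scores. One protein standing well clear, and aligning with known RNA ligases 2, favours real family membership. A reciprocal search against all Pfam families would readily confirm the best assignment.

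The sequence could also come from bacterial or phage DNA in the culture, because read support shows that a sequence exists without showing whose it is. Nothing given suggests contamination, and ordinary nuclear coverage, flanking sequence or a spliced-leader-bearing transcript would settle its origin before cloning.

Finally, homopolymer frameshifts in 454 reads, introns and gaps at tenfold coverage could hide or truncate other genes. This limits any claim that the gene is unique, but would not manufacture a well-ordered ligase domain. The Trypanosoma control shows that the search works, although it cannot show that the draft is complete.

The protein can reasonably be called a probable, perhaps divergent, member of the RNA ligase 2 family, and it is the right candidate for biochemical study. Its activity, mitochondrial location, orthology with the trypanosome editing ligases and any role in joining mitochondrial RNA pieces remain unestablished. The next step is to verify the full coding sequence, express it, and test self-adenylylation and RNA joining against a catalytic lysine mutant.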